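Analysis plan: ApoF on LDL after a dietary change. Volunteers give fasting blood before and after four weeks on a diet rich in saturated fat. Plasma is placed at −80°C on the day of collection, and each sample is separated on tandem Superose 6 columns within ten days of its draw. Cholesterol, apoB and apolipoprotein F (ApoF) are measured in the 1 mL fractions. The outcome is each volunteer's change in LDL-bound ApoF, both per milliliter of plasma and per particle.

LDL-bound ApoF will be taken directly from the LDL peak. We will locate that peak by cholesterol, set its limits at the valleys in the ApoF profile, and total concentration times volume across its fractions. Dividing by the plasma volume injected will give the concentration. Dividing moles of ApoF by moles of apoB across the entire peak will give the amount per particle. The HDL-associated ApoF at 470 kDa will be excluded.

We considered whether freezing calls for an adjustment. Over many months at −80°C, ApoF detaches from LDL and elutes near 96 kDa, so in archived plasma that peak has to be added to the LDL peak. However, the profile holds for at least two months, and none of our samples will be stored beyond ten days. This includes the baseline samples, which are run without waiting for the second visit. No adjustment will therefore be made.

For both outcomes, we will subtract each volunteer's baseline from the four-week value and report the mean change with its confidence interval.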